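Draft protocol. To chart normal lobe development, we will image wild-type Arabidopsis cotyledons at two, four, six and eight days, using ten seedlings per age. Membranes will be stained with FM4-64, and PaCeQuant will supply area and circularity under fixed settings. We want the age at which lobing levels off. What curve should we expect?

Comments. The objects may become harder to capture as they develop, and stage-dependent losses can masquerade as biology. Crab hormone stores can seem emptied at the molt merely because hormone-rich parts tear off during dissection.

Here the vulnerable parts are large, highly lobed cells, which PaCeQuant apparently segments less efficiently. Older cotyledons have more of them, so suspect a curve that flattens too early.

Just as this loss can hide a more-lobed mutant, it could hide late lobing. Verify any plateau independently.

1. Count missed or split cells on overlays at each age.
2. Using coded images, outline every complete, in-focus cell touching a diagonal, at least 60 per age per replicate.
3. Plot both curves, with seedlings as replicates, and use the semi-manual one if they disagree.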